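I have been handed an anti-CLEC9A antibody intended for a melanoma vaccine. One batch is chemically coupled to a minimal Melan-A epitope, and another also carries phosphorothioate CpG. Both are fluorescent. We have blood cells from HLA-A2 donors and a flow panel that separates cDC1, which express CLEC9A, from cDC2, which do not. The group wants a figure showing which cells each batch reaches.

I should test each cargo by competition before crediting any staining to CLEC9A. A coupled minimal epitope can itself bind dendritic cells, even on ice, and CpG adds another route. Receptor expression alone could therefore overstate selectivity, and I might dismiss stained cDC2 as Fc binding.

My most important control is an isotype with similar cargo loading for each batch, since a bare isotype cannot reveal cargo binding. I will run these beside the conjugates and cargo-free antibody on both subsets.

First I will titrate everything over roughly 0.3–120 nM, because coupling can shift saturation, and pick a subsaturating dose, perhaps 30 nM.

Fifteen minutes before staining, separate wells will get 100 µg/ml unlabelled anti-CLEC9A, 15 µM free unlabelled peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Others will get combinations, as one route can hide another.

From each subset's median fluorescence, I will calculate the fraction blocked as (unblocked − blocked)/(unblocked − background). The fractions need not total one. If the peptide binds, free peptide should remove most isotype-peptide staining but only part of the targeted signal on cDC1.

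In that case I will request a longer peptide or, better, genetically fused full-length antigen. The rebuilt reagent passes if receptor blockade abolishes staining and its isotype stays near background. Attaching CpG could bring stray binding back, so that version needs its own check.

Binding does not reliably predict function, so we will eventually need uptake and T-cell priming measured against matched isotype conjugates in a suitable animal model.

The evidence for peptide binding is mostly qualitative, rests on one epitope in mice, and identifies no binding partner. Melan-A may behave differently, which my competition wells will show.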